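**Detecting weak responses in converging sensory neurons**

Where dozens of similarly tuned axons converge, as in a fly olfactory glomerulus, terminal calcium imaging can detect responses that single-neuron recordings miss even after averaging across cells. Reading an electrode null as silence then sets the threshold too high.

Pooling is the likely explanation, since combining similarly tuned, partly independent neurons improves detection. Alternatively, terminal calcium may amplify small firing increases, or genotypes and preparations may differ in sensitivity.

The advantage is known for Drosophila ab4a neurons responding to E2-hexenal, though the evidence is limited to one dilution, with different genotypes for each method. It shouldn't be assumed with fewer labeled axons or strongly correlated noise. In any system, report a near-threshold electrode null as "not detected", with a confidence interval.

To detect weaker responses in flies, image the terminals. This requires a specific driver, head surgery and a two-photon microscope.

1. Express GCaMP6f in the receptor neurons and image a plane through their left and right glomeruli at 11 Hz, with 925 nm excitation.
2. Present concentrations from low to high, with interleaved solvent trials. Give three 500 ms pulses per stimulus, 45 s apart.
3. Outline both glomeruli and average ΔF/F across all their pixels and the three presentations.
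4. Confirm that the signal exceeds solvent and grows with concentration. Where possible, record postsynaptic neurons at the same dilution.

Before switching methods in another system, compare both in one genotype, using solvent and three or four dilutions around the electrode threshold. Match stimulus delivery and trial counts, and fix analysis windows beforehand. Use imaging for detection if it resolves weaker stimuli, and otherwise keep using electrodes.

When testing whether a treatment changes receptor sensitivity, neither a change nor a null in terminal calcium settles the question. In Drosophila olfactory receptor neurons, cooler development can raise terminal calcium responses, probably through more and larger synapses, without detectably changing firing, transduction or uniglomerular projection neuron responses. Background odor adaptation can reduce firing without reducing terminal calcium, and GABA receptor drugs can also shift terminal calcium. Read imaging alongside spike dose-response curves. If they disagree, consider presynaptic inhibition, synapse number and terminal calcium regulation before inferring a hidden peripheral change.

Single-neuron recordings are enough when firing rises well above baseline, and they are the right measure of spike rate, timing and differences between cells. When your conclusion depends on the neurons being silent, add terminal imaging or a postsynaptic readout.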